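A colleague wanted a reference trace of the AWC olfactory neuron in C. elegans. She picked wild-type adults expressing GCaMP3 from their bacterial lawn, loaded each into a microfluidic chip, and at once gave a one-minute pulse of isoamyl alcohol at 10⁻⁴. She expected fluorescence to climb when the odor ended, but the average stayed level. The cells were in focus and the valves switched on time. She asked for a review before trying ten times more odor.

These worms went straight from food to the microscope. In wild-type adults, that can effectively switch off the AWC response to odor removal, so expect a mean ΔF/F₀ near zero. Even a scaled-down version of the familiar trace predicts too much, because that trace depends on prior food deprivation. Moving to 10⁻³ is unlikely to help. The mechanism is unsettled and results differ among laboratories, so she should check the dependence on her own rig.

1. Hold worms on a food-free plate before imaging. This is the change that matters most. Record the time from leaving food to stimulation, including time in the chip, and match it across groups.
2. Find the required interval with a pilot, using separate animals at 0, 15, 30, 60 and 120 minutes. Keep the shortest that gives reliable responses.
3. Record without odor as well, since longer starvation can increase spontaneous activity.
4. Image at least ten animals per condition. Calculate ΔF/F₀ = (F − F₀)/F₀, where F₀ is the mean fluorescence in a fixed baseline window.
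5. Plot individual peaks after removal beside the mean, and compare them with buffer-only switches. Noise alone gives a positive maximum.
6. Check any flat result against starved wild-type animals in the same session. If those respond, the indicator and odor delivery work.
7. If she later adds mutants, test each genotype both fed and starved. Animals lacking the kinase CMK-1 respond in either state, which a fed-only comparison could mistake for greater odor sensitivity.

Her present traces do not show that fed worms cannot smell, and they leave room for signals below detection. Longer pulses, other neurons or a more sensitive indicator would each need a fresh comparison of fed and starved animals.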